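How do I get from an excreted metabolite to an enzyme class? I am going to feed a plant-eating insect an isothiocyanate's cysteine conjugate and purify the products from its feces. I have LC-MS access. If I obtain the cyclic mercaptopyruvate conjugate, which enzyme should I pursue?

That isolate alone won't establish a transaminase. In flea beetle samples, sulforaphane gives an amino analogue that keeps the cysteine nitrogen and partly changes into the mercaptopyruvate conjugate during purification. Check your own system by searching crude extract for a peak 0.984 Da lighter, alongside a diet control without precursor. Absence won't rule out earlier conversion. If you find it, feed [¹³C₃,¹⁵N]cysteine conjugate, since gaining four daltons instead of three shows that the nitrogen stayed. Either way, test both amino-group oxidation and transamination before you pick an enzyme.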